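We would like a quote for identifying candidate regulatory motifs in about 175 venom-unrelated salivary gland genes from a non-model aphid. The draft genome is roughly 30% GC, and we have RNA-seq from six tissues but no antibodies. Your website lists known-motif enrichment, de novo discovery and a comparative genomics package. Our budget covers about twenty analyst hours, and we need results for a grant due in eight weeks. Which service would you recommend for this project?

We recommend de novo discovery, with the resulting motifs compared against insect databases. It needs only your genome and RNA-seq, and it can find motifs that existing libraries miss, which matters because most insect matrices come from Drosophila. Your 175 genes are a good number for this.

We would quote for twenty hours, divided roughly as follows:

- Five hours would go to checking gene starts against your RNA-seq and extracting about 1 kb upstream, trimmed at neighbouring genes and masked for repeats. Misplaced starts are a major risk in a draft genome.
- Three hours would go to building a background from genes expressed in your other five tissues, matched for length and GC content. At 30% GC, a poor background readily produces false AT-rich motifs.
- Seven hours would cover discovery with STREME and HOMER, plus checks of robustness and position. We would collapse close paralogues first, since aphid salivary genes often occur in duplicated families. If your promoters are unusually AT-rich even for this aphid, matching could hide real AT-rich motifs, so we would also search against all its promoters and check any extra candidates for composition effects.
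- Five hours would cover database matching, identifying corresponding factors expressed in the gland, and preparing a figure and methods text.

Known-motif enrichment alone is the better choice if you need to spend less or already suspect a conserved factor family. The comparative package is worthwhile when close relatives have good assemblies, but it would probably exceed your budget, and rapidly evolving salivary genes can lack clear orthologues. It would make a good aim in the grant.

You would receive ranked candidate motifs and their locations, although a convincing motif is not guaranteed. If none emerges, we would redirect the remaining time to first introns and known motifs. Follow-up by gel shift, reporter assay or DAP-seq needs no factor-specific antibody.

To confirm a price and schedule, please send the assembly, annotation, gene list, RNA-seq alignments and expression table. We suggest aiming for results by week five, leaving you three weeks to write.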